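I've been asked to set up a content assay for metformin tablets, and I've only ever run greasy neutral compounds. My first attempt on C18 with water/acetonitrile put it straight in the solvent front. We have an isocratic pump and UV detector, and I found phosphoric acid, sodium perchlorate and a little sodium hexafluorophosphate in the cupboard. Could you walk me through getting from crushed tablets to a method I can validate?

I'd keep your C18 and use the perchlorate. Metformin is a very polar cation, and perchlorate increases its retention while equilibrating quickly.

Start with 50 mM sodium perchlorate in 0.1% phosphoric acid (pH about 2.2), mixed 97:3 with acetonitrile. For a 150 × 4.6 mm column, preferably one tolerant of highly aqueous eluents, use 1 mL/min, 30 °C and 10 µL injections. Try 233 nm, but check the response, because absorbance there falls in acid and 215 to 220 nm may work better.

Aim for a retention time at least three times the dead time. If it falls short, raise the perchlorate to 100 mM, then try 20 mM hexafluorophosphate instead, which retains cations more strongly but needs preparing fresh. If neither works, move to a HILIC or cation-exchange column. For regulated work, check the monograph first, as verifying it is less work than validating your own method.

Weigh and powder 20 tablets. Transfer the equivalent of 100 mg metformin hydrochloride to a 100 mL flask, add 70 mL water, sonicate for 15 minutes with occasional shaking, cool and make up to volume. Filter at 0.45 µm, discard the first few millilitres, and dilute 5 mL to 100 mL with mobile phase. Prepare a matching 50 µg/mL hydrochloride standard, and check whether the label claim refers to salt or base. Avoid your usual organic diluents, which will distort this peak. Extended-release tablets can gel and may need longer extraction and centrifuging.

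Before validating, confirm that placebo, stressed samples and the impurities cyanoguanidine and melamine don't interfere. Then establish linearity over 50 to 150%, recovery in triplicate at 80, 100 and 120% (typically 98 to 102%), repeatability and intermediate precision (RSD within 2%), solution stability, filter recovery and robustness. Sensible suitability limits are tailing below 2 and injection RSD within 1%.

After each sequence, rinse out the salts with 10% acetonitrile before storing the column.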